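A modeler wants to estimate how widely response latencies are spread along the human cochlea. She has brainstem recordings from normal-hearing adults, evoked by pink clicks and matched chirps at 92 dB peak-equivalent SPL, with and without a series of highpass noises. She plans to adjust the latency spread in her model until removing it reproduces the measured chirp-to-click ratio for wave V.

Loud pink stimuli drive the base off-frequency. Sketch its click response as (a + b)r(t), with on-frequency weight a, off-frequency weight b and waveform r. A chirp advances the second drive by Δ, giving ar(t) + br(t + Δ), which peaks lower. Pink raises b/a without improving percentage apical gain, so benefit falls below white's, and her fit underestimates the spread. This mechanism is inferred, so she should measure the shrinkage. She should subtract successive masked responses, align each band's pair, and scale each modeled chirp band by its measured chirp/click amplitude ratio before fitting.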